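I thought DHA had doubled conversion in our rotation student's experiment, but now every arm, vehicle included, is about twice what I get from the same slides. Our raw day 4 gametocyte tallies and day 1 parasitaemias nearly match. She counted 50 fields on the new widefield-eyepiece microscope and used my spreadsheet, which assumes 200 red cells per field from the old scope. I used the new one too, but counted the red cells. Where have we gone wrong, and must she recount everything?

The likeliest culprit is the 200 cells per field in the spreadsheet. A widefield eyepiece shows more of the smear, so if her fields really held about 400 red cells, every day 4 gametocytaemia, and hence every conversion rate, comes out doubled. Yours escaped because you counted the denominator. She almost certainly needn't recount the gametocytes.

Field area scales with the square of the eyepiece field number, so going from 18 to 25 gives 1.9 times the area. Going from 18 to 22 gives only 1.5 times, in which case denser patches of smear could supply the rest.

Do check how she got her day 1 parasitaemias. If both days had used the same wrong factor, it would cancel in the conversion rate. Since hers match yours, she probably counted red cells directly that day.

I would repair it in this order:

- Have her count red cells in five to ten fields on one slide, using the new scope and the sort of area she originally scored. An average near 400 confirms the explanation. If it is near 200, check the number of fields entered and the spreadsheet's cell references.
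- Repeat this for each day 4 slide, since smear density varies. Photographs make it quicker only if you allow for the camera's smaller field.
- Recalculate gametocytaemia as her tally divided by 50 times that slide's mean cells per field, then divide by day 1 parasitaemia as before.
- Recount only slides that are very patchy or still disagree with yours beyond counting error, which is roughly 20% on a tally of 25.

Judge DHA by its ratio to vehicle after the correction. A shared scaling error leaves that ratio unchanged, so a doubling against her own vehicle should survive, whereas a doubling against your usual baseline will probably disappear.

For future runs, replace the fixed 200 with a required entry for measured cells per field.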